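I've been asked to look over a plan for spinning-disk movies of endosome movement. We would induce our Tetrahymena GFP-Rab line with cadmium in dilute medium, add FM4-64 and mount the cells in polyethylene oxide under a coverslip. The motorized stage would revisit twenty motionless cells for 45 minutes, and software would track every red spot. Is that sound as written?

What bothers me is the 45 minutes. These cells, mounted like this, can develop apparent multivesicular phagosomes that fill with FM4-64, and the tracker could take them for endosomes. The evidence is only qualitative, but affected cells get more common with time and stand out in this polymer. A faster microscope leaves the mount unchanged, and a cell that looks fine in frame one may not stay that way.

So I need to start promptly, stamp each frame with slide age and watch the red channel to the end. I also need a pilot, with half a labeled culture mounted and half left swimming. At about 10, 30, 45 and 60 minutes I'll score 30–50 cells on that slide and as many freshly mounted ones.

Could I just keep movies with few or no such structures? That's workable, but I don't know that it's more accurate, and I might throw away real behavior. I'll hold it in reserve.

I'll approve the plan if the structures stay rare. If they climb only on the old slide, I'll try shorter movies spread across more slides.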